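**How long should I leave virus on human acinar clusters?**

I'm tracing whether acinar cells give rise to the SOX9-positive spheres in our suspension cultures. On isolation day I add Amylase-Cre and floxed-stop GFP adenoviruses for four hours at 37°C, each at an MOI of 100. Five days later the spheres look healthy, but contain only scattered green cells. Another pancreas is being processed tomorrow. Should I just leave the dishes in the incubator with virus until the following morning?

**Best answer**

Go overnight, but do it at 4°C. Every extra hour in the incubator pushes your cells toward a ductal state and weakens the promoter you need for Cre. Refrigeration pauses that drift without preventing adenoviral transduction. Don't just chill your existing short protocol, because brief cold exposure can make things worse.

Give the clusters two PBS washes, settling five minutes each, then switch to cold Advanced RPMI with antibiotics, leaving out serum. Keep your current MOI. In the morning, wash the virus away and seed non-adherent dishes with roughly 10 mL of medium containing 5% FBS per 100 µL of settled cells. Return them to 37°C, change medium every other day, and wait about five days to score. They will look negative while cold.

Directly plated cells can get near 30%, but the evidence is slim and your spheres may differ. Split tomorrow's preparation between the two overnight temperatures and compare GFP cells per nucleus. Add a reporter-only dish, and co-stain for amylase early, because it still fades once they warm up.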